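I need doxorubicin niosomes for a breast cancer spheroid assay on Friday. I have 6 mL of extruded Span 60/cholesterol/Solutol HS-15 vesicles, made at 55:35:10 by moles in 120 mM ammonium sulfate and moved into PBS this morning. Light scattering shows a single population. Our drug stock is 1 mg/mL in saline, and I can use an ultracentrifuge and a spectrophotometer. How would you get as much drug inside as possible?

Most people would leave the vesicles in PBS and put them in a 60 °C bath, as for liposomes. Both choices would cost you drug. Your membranes are permeable enough on the bench, and heating seems to run down the ammonium gradient responsible for accumulation.

Work at room temperature throughout loading, and start today. Exchange the buffer again, this time into 0.1 M Tris at pH 9.0, which should give around double the uptake you would get in PBS. Add 0.5 mL of stock to 4.5 mL of vesicles and leave them unstirred in a drawer.

Withdraw portions at 15, 30 and 60 minutes, because uptake can peak and then slip. Keep some of each whole and spin the rest immediately at 4 °C. After equal dilution in 1:1 isopropanol and Tris, read against matched standards at 482 nm. Calculate 100 × (1 − supernatant/total).

Expect a little over half to two-thirds entrapped, and remove the rest before dosing. Include vesicles with Tris inside and out to measure gradient-independent uptake, and a drug-only tube to catch precipitation or breakdown. The supporting data are sparse, so heat a spare aliquot to check the temperature effect yourself.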